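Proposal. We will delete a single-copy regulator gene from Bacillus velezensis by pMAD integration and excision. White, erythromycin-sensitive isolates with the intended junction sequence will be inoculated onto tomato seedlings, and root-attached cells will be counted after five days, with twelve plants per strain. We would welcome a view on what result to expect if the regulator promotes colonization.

Review. The acceptance criteria concern the site of the edit and the tool used to make it, whereas the interpretation concerns everything the strain carries. When the search is narrower than the claim, a surviving copy can satisfy every criterion simply by lying outside the area searched.

In your design, neither the junction read nor the colony screen would register the regulator gene at a second location. Were it expressed there, root counts could move partly or wholly back to parental levels. You should expect fewer attached cells from a true null, but as written, a small or absent effect could lead you to underrate the regulator.

In the related B. subtilis, some pMAD clones gain a copy of the target elsewhere despite starting with only one. Neither the frequency nor the cause is known, and I can only suspect it in your species. Please nevertheless withhold the word "knockout" until a PCR internal to the deleted sequence is negative. Keep both primers off the homology arms and any paralogous sequence, and test several independent, purified isolates. Show that parental DNA amplifies, that a no-template control does not, and that each isolate's DNA supports an unrelated PCR. Isolates still positive after restreaking and fresh extraction should be dropped before any seedlings are inoculated.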